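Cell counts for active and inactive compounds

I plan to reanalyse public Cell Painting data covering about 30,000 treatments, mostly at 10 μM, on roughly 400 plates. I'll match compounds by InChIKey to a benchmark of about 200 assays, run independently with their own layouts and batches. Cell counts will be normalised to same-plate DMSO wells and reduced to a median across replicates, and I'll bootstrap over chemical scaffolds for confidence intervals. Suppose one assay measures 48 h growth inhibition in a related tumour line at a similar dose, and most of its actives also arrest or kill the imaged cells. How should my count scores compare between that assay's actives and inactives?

Picture one of the imaged cells after an active compound arrives. If it is poisoned, it rounds up over some hours, loosens its grip and is likely to be washed away during staining. If it is arrested, it stays attached but misses divisions that its counterparts in DMSO complete. Either way, its well holds fewer nuclei at fixation. The brief staining and handling cannot undo that deficit, and after fixation, waiting for the microscope changes little.

I would first ask whether the cell has had long enough to fall behind. With a doubling time of roughly a day, complete arrest leaves about half the control count after 24 h and a quarter after 48 h, or somewhat more if arrest is delayed or the controls become crowded. Killing lowers it further. To erase the difference, exposure would have to last only a small part of a cell cycle, whereas Cell Painting normally allows one or two days. A few slow compounds will be missed, but you have specified that most actives affect these cells.

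The cell also experiences its position on the plate, since an edge well may evaporate faster or settle unevenly, and DMSO normalisation does not fully remove that. To create or cancel your result, however, position effects would have to rival a halving of cell number and line up with the activity labels. They are usually much smaller, and the benchmark's independent layouts and batches give little reason for such alignment.

Your actives should therefore have clearly lower normalised counts than your inactives. Expect inactives to cluster near the DMSO value of 1, with a small low tail, and actives to spread well below it, from partial arrest to nearly empty wells. Some overlap will remain because the lines differ in sensitivity, but low count should predict activity well above chance, reflecting real growth inhibition shared by the two assays.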